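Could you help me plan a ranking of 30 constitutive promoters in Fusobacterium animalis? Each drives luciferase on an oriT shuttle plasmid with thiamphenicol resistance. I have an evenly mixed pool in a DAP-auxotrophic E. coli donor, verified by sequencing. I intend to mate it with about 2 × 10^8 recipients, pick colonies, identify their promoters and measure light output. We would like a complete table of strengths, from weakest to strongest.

Your table depends on recovering all 30 promoters. Untreated recipients give around 10^-8 to 10^-7 transconjugants per cell, so your mating would supply only 2 to 20 clones. Use far more recipients and pretreat them with ethanol.

1. **Set the scale.** Recovering k equally common constructs with 95% probability takes about k × ln(20k) independent transconjugants. You need about 190, which means 2 to 20 billion untreated recipients. Add a margin for sibling colonies and uneven representation.
2. **Grow the partners.** Give the donor about 9 hours with DAP. Give the recipient about 6 hours anaerobically in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione.
3. **Collect the cells.** Spin each culture for 5 minutes at 3,500 × g and wash in antibiotic-free medium.
4. **Treat only the recipient with 12% (vol/vol) ethanol for 15 minutes, then wash.** This can lift efficiency roughly fourfold. Substituting the familiar 42°C shock could forfeit that gain.
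5. **Mate.** Combine the partners in 1 mL of supplemented broth and pellet for 5 minutes at 1,500 × g. Spot on Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically for 18 to 20 hours at 37°C.
6. **Select.** Plate anaerobically on 5 µg/mL thiamphenicol, omitting DAP so that the donor cannot grow.
7. **Rank.** Genotype colonies until all promoters are represented, then measure light output relative to cell density in several clones of each.

The ethanol benefit is known from only one strain, so pilot it first. Split several independent cultures into treated and untreated halves, counting viable cells before and after exposure. Compare total transconjugants as well as transconjugants per recipient, because killing cells can inflate the ratio. Lower the dose or time if survival is poor, and choose the donor-to-recipient ratio that yields the most colonies.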